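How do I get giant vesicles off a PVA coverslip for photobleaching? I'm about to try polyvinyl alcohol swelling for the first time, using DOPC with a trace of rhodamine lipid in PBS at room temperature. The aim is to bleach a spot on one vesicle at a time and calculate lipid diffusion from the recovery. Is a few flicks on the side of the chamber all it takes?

In PBS, flicking will give you tight bunches of vesicles. It works in low-salt Tris, but at physiological salt DOPC sits on the PVA as closely packed, attached hemispheres, and these come away together when jolted.

Use a pipette instead. Start with a sparse film, such as 5 µl of 1 mg/ml lipid on a circle 22 mm wide. Once it has swollen, bring the tip close above it and gently cycle 200 µl of buffer in and out. Skip sonication, which introduces defects, and collect the freely floating singles for bleaching.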